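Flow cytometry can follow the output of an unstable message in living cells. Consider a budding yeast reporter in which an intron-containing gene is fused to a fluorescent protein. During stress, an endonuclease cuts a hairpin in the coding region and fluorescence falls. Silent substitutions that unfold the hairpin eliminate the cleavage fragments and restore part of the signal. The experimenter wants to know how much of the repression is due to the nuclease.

Such readings arise from whatever translatable RNA survives every decay route, including any route the edit introduces. Silent substitutions can create a 3′ splice site that pairs with an upstream donor and sends transcripts into spliceosome-mediated decay. The recovered fluorescence then understates the nuclease's share, even with cleavage fully blocked.

First, scan the edit and its flanks for a new pyrimidine-adenine-guanine motif, especially after a pyrimidine-rich tract and plausible branch point. Choose codons that avoid it.

Next, make the decisive comparison. Delete a few codons in frame at the hairpin tip, confirming that cleavage stops and the fusion still works. Disable the donor in the original, substituted and deleted reporters, since doing so also removes native splicing. Suspect added splicing if the substitution recovers less signal than the deletion, donor loss closes that gap, and donor loss alone does little.

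Sequence RT-PCR products spanning the donor, edit and native acceptors, then calculate recovery from an allele without new junctions. The evidence comes from one yeast gene, so measure the bias in each reporter.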